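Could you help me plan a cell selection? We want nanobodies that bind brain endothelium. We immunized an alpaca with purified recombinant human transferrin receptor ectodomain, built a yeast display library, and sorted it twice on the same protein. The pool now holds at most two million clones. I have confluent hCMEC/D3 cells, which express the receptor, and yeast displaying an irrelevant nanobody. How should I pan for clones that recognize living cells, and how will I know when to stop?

Pan directly on the cells and judge enrichment against your irrelevant nanobody.

That comparison can mislead when a library was raised or sorted on tissue membranes, such as those from microvessels. These carry extracellular matrix, and the resulting matrix binders stick to the matrix that monolayers deposit. Such pools need subtraction on decellularized target-cell matrix from the first round onward. Your immunization and sorts used one purified protein, so neither enriched matrix binders, and you can use the ordinary procedure.

1. Induce the pool and the control yeast, and confirm display by staining the epitope tag.
2. Block confluent six-well plates for 30 minutes in PBS with 1% BSA. Use this buffer at 4°C throughout the panning.
3. Apply 8 × 10⁶ yeast per well. Three wells will cover your diversity more than tenfold. Put the control in separate wells at the same density, and plate dilutions of both inputs.
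4. Rock gently for two hours, then wash three times. Check that the monolayer is still attached.
5. Scrape into SD-CAA medium, plate dilutions for counting, and regrow the rest of the selected pool.
6. Calculate recovery as yeast recovered divided by yeast applied. Reinduce and repeat until pool recovery clearly exceeds control recovery.
7. Pick and sequence individual clones, and retest each unique one on the monolayer.
8. Express the positives as soluble nanobodies and test them on live cells and human brain sections. Confirm the target by competition with excess ectodomain or by receptor knockdown.

Some clones will probably drop out because their epitopes are exposed on the soluble protein but hidden on cells. Rising recovery over the control can be read in the usual way, as enrichment for cell binders.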